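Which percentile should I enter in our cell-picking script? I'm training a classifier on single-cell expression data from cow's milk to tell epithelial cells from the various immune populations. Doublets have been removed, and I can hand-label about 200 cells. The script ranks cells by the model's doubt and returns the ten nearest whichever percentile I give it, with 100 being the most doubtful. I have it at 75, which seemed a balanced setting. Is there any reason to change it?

Yes, set it to 100. You might expect 75 to land somewhere between random picking and the best choice, but on cleaned data it typically does worse than both. Make sure the script ranks by entropy (−Σ p log₂ p across class probabilities), label its top ten, and retrain before asking for more. If one looks like two cells stuck together, skip that cell and leave the setting alone. How much you gain varies, so if you have reference labels, compare held-out balanced accuracy with 200 random picks.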